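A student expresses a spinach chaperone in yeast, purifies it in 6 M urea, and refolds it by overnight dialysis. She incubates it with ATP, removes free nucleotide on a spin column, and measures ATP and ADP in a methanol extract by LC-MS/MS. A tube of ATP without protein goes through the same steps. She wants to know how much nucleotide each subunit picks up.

**1. The usual calculation subtracts only the ATP tube, which can overstate uptake. Why?**

That tube cannot reveal nucleotide that arrived with the chaperone. Host ATP and ADP can survive urea and dialysis, and they then look like newly bound substrate and product.

**2. What should she do instead?**

She should extract some freshly purified chaperone directly. She should also incubate the same batch without ATP, alongside buffer alone, and process both like her other tubes. For each nucleotide, she works in moles, using each sample's own recovered protein:

- Total occupancy = (chaperone with ATP − ATP alone)/monomer.
- Baseline occupancy = (chaperone without ATP − buffer)/monomer.
- Net gain = total − baseline.

She reports all three and claims uptake only if the gain exceeds replicate uncertainty. Losses on the column make the occupancies lower bounds.

**3. Can she reuse that baseline for her next batch?**

No. Retained amounts are probably traces that matter mainly when occupancy is low, but the evidence is too thin to support a standard correction. Every preparation needs its own ATP-free extract.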